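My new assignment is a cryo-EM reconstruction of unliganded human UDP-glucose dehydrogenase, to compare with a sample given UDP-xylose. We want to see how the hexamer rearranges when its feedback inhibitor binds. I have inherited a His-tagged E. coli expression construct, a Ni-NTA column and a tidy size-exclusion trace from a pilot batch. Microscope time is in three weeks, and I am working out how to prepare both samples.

Adding no ligand will not give me an empty enzyme. The bacteria supply UDP-4-keto-xylose, which resembles UDP-xylose, occupies most subunits and favors the inactive hexamer. It stays bound through high salt, dialysis and size exclusion. My two maps could look alike simply because both samples were inhibited.

The decisive change is an alkaline borate wash before elution. Once the column is loaded, I will run three solutions to baseline, each made in 50 mM Na/K phosphate at pH 7.8. The first contains 300 mM NaCl and 5 mM imidazole, the second 1 M NaCl, and the third 10% glycerol.

Next comes **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. I must leave glycerol out, since it ties up borate and acidifies the solution. I will make about 20 column volumes but let the 260 nm trace decide, stopping only after the nucleotide peak clears. The procedure is established on cobalt and should carry over to nickel, so I will check these fractions for escaped protein. Afterward I will elute with 300 mM imidazole in the phosphate buffer and dialyze the imidazole away.

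Two tests stand between that batch and my grids. First, I will take a spectrum at around 7 mg/mL, boil the aliquot for a minute, cool and centrifuge it, and read the liquid. With readings normalized to 1 cm, occupancy is (supernatant A262 / 9,820) divided by [(original A280 − supernatant A280) / 50,600]. Anything appreciably above zero calls for more borate washing.

Second, NADH formation at 340 nm should begin immediately with 100 nM enzyme, 400 µM UDP-glucose and 5 mM NAD+ at 25 °C and pH 7.5. Stopped flow is best for seeing this. Preincubating for five minutes with 1 µM UDP-xylose should produce a lag.

Only then will I split the batch and add inhibitor to one half.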